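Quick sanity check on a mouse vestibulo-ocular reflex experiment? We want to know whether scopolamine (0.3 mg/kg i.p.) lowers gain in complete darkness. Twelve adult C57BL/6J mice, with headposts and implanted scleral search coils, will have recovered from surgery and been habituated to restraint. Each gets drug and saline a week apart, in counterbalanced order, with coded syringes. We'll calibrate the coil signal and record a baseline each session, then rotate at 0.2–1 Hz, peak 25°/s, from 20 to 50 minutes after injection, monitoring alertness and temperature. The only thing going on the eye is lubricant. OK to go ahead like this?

The obvious worry with scopolamine in darkness is the pupil. It dilates, which can spoil video tracking, and the miotic drops often used to manage that would oppose the very drug you are testing. But a search coil reads eye orientation from a magnetic field, so pupil size doesn't enter your measurement and you have no need for a miotic. Blurred vision is likewise irrelevant when there is nothing to see, and the lubricant addresses the reduced tear production.

Arousal matters more, since mouse reflex gain varies with alertness and scopolamine can alter behavioural state. You have habituated the animals and will monitor alertness and temperature, so a gain change accompanied by drowsiness or cooling would be recognizable. The experiment won't locate the drug's action within the vestibular pathway, but you are asking whether systemic treatment lowers gain, and it can answer that.

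A coil can restrict the eye somewhat, and its signal can drift between weeks. Each mouse serves as its own control, though, so a stable mechanical load affects both conditions, while calibration and a baseline at each session take care of drift. A week is ample for clearance of a single dose, counterbalancing spreads any habituation to rotation across the treatments, and the saline session captures the effects of injection and time in restraint. The coded syringes limit handling bias, even if a dilated pupil occasionally gives the treatment away.

As for sensitivity, 0.3 mg/kg is a centrally active dose in mice, and 20 to 50 minutes is a sensible window after intraperitoneal injection. Gain will be lower at 0.2 Hz than at 1 Hz, but at 25°/s the eye movements should be comfortably measurable with a coil, leaving room to see a reduction. Twelve paired animals is a reasonable number for a substantial effect, although a very small one could escape you.

I see nothing here that needs changing, so yes, go ahead as planned.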